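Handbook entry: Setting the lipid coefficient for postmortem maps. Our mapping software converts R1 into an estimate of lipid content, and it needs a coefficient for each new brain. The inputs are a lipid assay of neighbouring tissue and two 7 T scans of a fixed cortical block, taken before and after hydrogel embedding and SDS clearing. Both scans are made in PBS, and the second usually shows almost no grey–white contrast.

1. Measure grey and white matter volumes, because clearing can triple them. Dilution erases contrast too, inflating the coefficient.
2. Equilibrate in 47.5% 2,2′-thiodiethanol (TDE), confirm near-baseline volumes, and rescan, because shrinking may restore some contrast.
3. Include a vial of medium, because TDE itself alters relaxation.
4. Calculate 1 − C(after)/C(baseline) for both media, where C is white-minus-grey R1. Carry both into the calibration, because neither isolates lipids.
5. Measure recovery for every brain, because the evidence for it is thin.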